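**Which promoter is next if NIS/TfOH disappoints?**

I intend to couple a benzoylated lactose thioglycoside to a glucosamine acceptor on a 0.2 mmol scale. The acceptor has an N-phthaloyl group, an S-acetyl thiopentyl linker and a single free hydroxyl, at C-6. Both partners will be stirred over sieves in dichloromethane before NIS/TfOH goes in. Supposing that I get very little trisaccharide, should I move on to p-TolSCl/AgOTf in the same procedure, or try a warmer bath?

**Best answer**

Most people would blame a hindered glucosamine hydroxyl, but yours is the accessible primary one. Look instead at what both of your fallbacks preserve: the activator enters a flask that already holds a second group of the kind it seeks. Such a group can divert the activator or be destroyed by it, and substituting another reagent with the same appetite leaves that competition in place.

Both of your promoters seek sulfur, and your acceptor has sulfur in its linker. They probably attack that thioester as well as the donor, although this hasn't been shown directly. You could therefore get two poor reactions and wrongly decide that these sugars won't couple.

Even a remote thioester can leave a premixed glycosylation with almost no product under either promoter, so change the order of addition first. Stir your 0.2 mmol of donor alone in 2 mL of dry dichloromethane with 4 Å sieves for 30 minutes, and cool to −78 °C. Add 0.6 mmol of AgOTf in 1:1 ether/dichloromethane, wait five minutes, and add 0.2 mmol of p-TolSCl, with no excess. Once TLC shows that the donor is consumed, run 0.18 mmol of acceptor solution slowly down the cold wall. Warm to −20 °C over an hour, and quench with diisopropylethylamine when the acceptor is gone. This sequence can bring the yield back to about 70%.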